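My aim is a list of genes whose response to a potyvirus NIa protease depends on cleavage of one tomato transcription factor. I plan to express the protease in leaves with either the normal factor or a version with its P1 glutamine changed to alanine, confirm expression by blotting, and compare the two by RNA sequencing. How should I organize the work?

My gene list depends on the mutant resisting cleavage. Arabidopsis EML2 is still cut in leaves after this substitution, so mine needs checking first. I will tag both ends of each version, express them with active and inactive protease under my sequencing conditions, and look for fragments, since surviving full-length protein proves little. If wild type is well cut and the mutant gives none, I keep it. If active protease alone produces mutant fragments of about wild-type size, I will try alanine at both P2 and P1 and retest before making libraries.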